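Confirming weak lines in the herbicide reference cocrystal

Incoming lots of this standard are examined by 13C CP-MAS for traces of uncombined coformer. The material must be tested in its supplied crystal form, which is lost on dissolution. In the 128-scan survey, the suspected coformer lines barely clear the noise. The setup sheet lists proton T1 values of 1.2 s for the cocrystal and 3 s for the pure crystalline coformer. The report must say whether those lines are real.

1. Read the relaxation times first, because they determine the scan rate. Dry milling with CuCl2 is worth considering when proton T1 reaches hundreds of seconds. Both phases here recover within seconds, so pack the lot untreated.
2. Set a 3.9 s recycle delay, since 1.3 times the coformer's T1 maximizes its sensitivity per hour.
3. Acquire 8192 scans over about nine hours, which improves signal-to-noise eightfold over 128 scans at that delay.
4. Compare the weak lines with the pure coformer's spectrum, because several matching shifts support the assignment.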